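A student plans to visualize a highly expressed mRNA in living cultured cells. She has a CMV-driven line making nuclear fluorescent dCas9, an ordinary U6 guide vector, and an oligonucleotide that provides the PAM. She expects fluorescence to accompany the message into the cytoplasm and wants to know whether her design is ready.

1. Why might she see no labeling?

A single cassette may make too little guide for so much dCas9, however plentiful the message. Empty protein accumulates in nucleoli.

2. What should she change?

She should carry three to six cassettes on one plasmid, each with its own U6 promoter, spacer, scaffold and terminator, and ideally reduce dCas9 through inducible expression.

3. How can she tell whether that is enough?

No universal optimum is known, so she should compare one, three and six copies, seeking dimmer nucleoli and cytoplasm brighter than in matched non-targeting controls.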